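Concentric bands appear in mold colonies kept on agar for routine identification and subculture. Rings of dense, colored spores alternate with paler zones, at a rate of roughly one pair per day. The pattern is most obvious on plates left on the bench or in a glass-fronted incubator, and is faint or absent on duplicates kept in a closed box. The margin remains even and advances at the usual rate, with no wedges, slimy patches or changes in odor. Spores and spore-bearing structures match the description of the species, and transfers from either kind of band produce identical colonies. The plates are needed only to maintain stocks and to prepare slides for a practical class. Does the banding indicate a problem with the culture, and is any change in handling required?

No, the cultures sound healthy, and you can carry on handling them as you do now. This is ordinary zonation. In many molds, light stimulates sporulation or sets an internal daily rhythm, so the advancing colony leaves one dense band and one pale band for each day and night. Daily temperature swings can add to the effect.

Your boxed duplicates already point to light as the cue. The even margin, normal microscopic features and identical transfers give no reason to suspect contamination or degeneration, and either kind of band is fine for subculture.

For the class, the plates kept in the light may be the more useful ones, since they often sporulate better. Take tape lifts or tease mounts from the youngest colored ring, just behind the margin, where the structures are mature but not yet buried in loose spores. A banded plate beside its dark-grown duplicate also makes a nice demonstration.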